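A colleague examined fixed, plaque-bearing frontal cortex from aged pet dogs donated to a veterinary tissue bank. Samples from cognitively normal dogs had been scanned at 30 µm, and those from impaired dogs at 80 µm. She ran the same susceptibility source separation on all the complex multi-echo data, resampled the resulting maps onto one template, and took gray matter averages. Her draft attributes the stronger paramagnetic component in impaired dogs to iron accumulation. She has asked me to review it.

The iron conclusion is not yet supported, because diagnosis is confounded with voxel size. A shared template does not help, since the components were estimated before resampling.

One might argue that big voxels only cancel sources, making her finding conservative. Yet in fixed amyloid mouse cortex, coarsening increases the DECOMPOSE-QSM paramagnetic component (PCS) while decreasing diamagnetic magnitude (|DCS|), probably because small plaques and their fields go unresolved. Whether canine plaques behave this way needs testing.

She should return to the denoised 30 µm complex data and truncate k-space to 45, 60 and 80 µm at the original field of view. Each set needs fresh unwrapping, background removal, per-echo inversion and decomposition, using kernels of the same physical size. Within matched regions free of vessels and artifacts, she should graph PCS, |DCS|, net susceptibility and |DCS|/(|DCS|+PCS) by voxel size. This shows how far unchanged tissue drifts.

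The group test should then be repeated at 80 µm. Any remaining difference deserves ferritin and amyloid staining, as neither component identifies a substance.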